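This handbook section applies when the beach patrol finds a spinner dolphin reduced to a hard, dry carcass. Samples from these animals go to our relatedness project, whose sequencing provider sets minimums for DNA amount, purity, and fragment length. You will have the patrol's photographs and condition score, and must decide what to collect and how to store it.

1. Cut deep muscle from the back. It can retain longer DNA than mummified skin, probably because it escapes the sun.
2. Freeze it in a bag at −20 °C. Muscle kept in ethanol tends to be more fragmented.
3. Collect enough for repeated extractions, because some will yield almost nothing.
4. Keep skin in 96% ethanol too, since it supplies more and cleaner DNA.
5. Choose between the extracts after electrophoresis. Concentration does not predict integrity, and reports disagree on the better tissue, so verify it for each animal.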